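A transcript fully induced after two hours with protein synthesis blocked seems to need no new protein. Yet it may have been inhibited at one hour and then caught up, probably through stress signalling and lost feedback repression.

Likewise, trypsin raises sodium channel current in kidney tubules within minutes, but the current then sinks, probably as channels are degraded, so late readings understate activation. Both effects fade while the experimenter waits.

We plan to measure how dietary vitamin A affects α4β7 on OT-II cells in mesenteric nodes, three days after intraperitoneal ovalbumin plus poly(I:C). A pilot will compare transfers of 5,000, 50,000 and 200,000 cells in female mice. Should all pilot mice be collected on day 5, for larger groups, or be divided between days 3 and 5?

The first option judges an early response by a later state, when differences may have closed.

| Influence | Visible | Obscured |
|---|---|---|
| Translation block | One hour | Two hours |
| Trypsin | First minutes | After decline |
| Transfer size | Day 3 | Day 5 |

It would wrongly clear the large transfers. The analogy supplies neither direction nor mechanism, and the latter remains unknown.

Although competition for priming suggests otherwise, 50,000–200,000 cells give a higher day 3 α4β7+ fraction than 5,000. The gap closes by day 5, and CXCR5+ frequency and relative egress show no detectable dose effect. Divide the pilot, subtract low-dose from high-dose percentages on each day, and choose the smallest transfer giving enough events.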